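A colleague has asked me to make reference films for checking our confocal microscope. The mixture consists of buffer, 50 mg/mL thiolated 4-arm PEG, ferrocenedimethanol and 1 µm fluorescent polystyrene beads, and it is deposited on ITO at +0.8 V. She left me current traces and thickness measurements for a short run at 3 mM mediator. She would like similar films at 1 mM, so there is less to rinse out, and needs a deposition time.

My first thought is to run longer and pass the same charge. Is there any reason that would fail? It does fail with live cells in the mixture. They probably reduce the oxidized mediator before it reaches the thiols, so below about 2 mM the current can keep flowing while little gel forms. But the only particles here are polystyrene beads. They have no metabolism to recycle the mediator, and bead suspensions can gel even at 0.5 mM. That threshold doesn't apply, so I'll go ahead and match charge.

First, I'll integrate her 3 mM trace to get the target, Q = ∫I dt. I'll use the same exposed electrode area, or scale the target in proportion if I have to change it.

Second, I'll prepare the 1 mM mixture with the same PEG, buffer and bead loading, and keep the potential at +0.8 V.

Third, I'll use the same delay between filling the chamber and starting every run. Any settling could change how many beads get trapped without changing the thickness.

Fourth, I'll deposit until the running integral reaches the target, and write down the time. The current will be lower and will decay during the run, so simply tripling her time could leave me short. Stopping on measured charge takes care of that.

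Fifth, I'll rinse the film and take confocal stacks at several positions. With about 0.1% of the PEG labeled in a color distinct from the beads, I can see the top of the gel even where it holds no particles.

Finally, I'll compare the thickness with hers. Matching charge is a starting estimate, since a longer run lets more oxidized mediator diffuse away, so I'll trim the time if needed. Once a repeat film agrees, I'll send her that time and its charge as the 1 mM recipe.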